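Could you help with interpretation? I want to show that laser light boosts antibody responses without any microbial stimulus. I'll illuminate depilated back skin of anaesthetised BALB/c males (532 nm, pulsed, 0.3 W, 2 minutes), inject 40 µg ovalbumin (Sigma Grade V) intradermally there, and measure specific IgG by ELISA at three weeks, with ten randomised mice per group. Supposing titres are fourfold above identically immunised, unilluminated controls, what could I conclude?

The antibody response begins with everything in the syringe. Grade V ovalbumin is not an endotoxin-free preparation and commonly carries substantial lipopolysaccharide. Depending on the lot, 40 µg could deliver roughly a few to tens of nanograms. Sterile filtration does not remove it, so it enters the dermis with the antigen, where such amounts can activate TLR4 in BALB/c mice. Some then travels to the draining lymph node, both freely and with dendritic cells, helping to prime the T cells that support IgG production.

Both groups receive the same dose, so contamination alone cannot explain a fourfold difference. However, its contribution cancels only if it acts independently of illumination. The laser may increase dendritic cell movement, antigen uptake or lymphatic drainage, while endotoxin supplies the maturation signal that makes the delivered antigen immunogenic. With clean ovalbumin, the same extra delivery might yield a much smaller boost. Alternatively, light-induced tissue stress might supply enough activation itself. The ELISA records only the final IgG and cannot separate these routes, and the likely endotoxin dose is too large to dismiss.

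The supported conclusion is that illumination enhances the IgG response to this ovalbumin preparation about fourfold without added adjuvant. It would not show that the boost occurs without a microbial stimulus. That requires repeating the laser and sham comparison with endotoxin-free ovalbumin, assayed in the final injection solution, ideally alongside groups with endotoxin added back. A boost that persists with clean antigen would support the claim, and persistence in TLR4-deficient mice would strengthen it.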